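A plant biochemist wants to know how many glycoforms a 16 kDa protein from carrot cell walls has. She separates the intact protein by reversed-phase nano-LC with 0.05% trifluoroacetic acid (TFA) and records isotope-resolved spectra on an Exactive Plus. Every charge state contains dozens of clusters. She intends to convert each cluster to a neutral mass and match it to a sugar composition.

A glycoform of mass M carrying z protons appears at m/z = (M + 1.0073z)/z. If it retains n TFA molecules as the droplet dries, it shifts by n × 113.993/z. One species therefore yields several weaker clusters.

Let I(n) be the intensity with n adducts, summed over the three strongest isotopes in the three strongest charge states. The adduct burden is R = [I(1) + I(2) + I(3)]/I(0), and the goal is to lower R while raising I(0).

Binding is noncovalent, so collisions should release the acid, provided they deposit enough energy. A source voltage does not measure that energy, and even 100 V of in-source dissociation can leave R unchanged. Instead, apply All Ion Fragmentation at 10 eV, which can lower R about tenfold, possibly because the nitrogen-filled cell transfers energy better.

Any remaining TFA in the solvent still supplies adducts, so halving or blending it falls short. Resolution permitting, replace it wholly with 0.05% difluoroacetic acid and recalculate using 96.002.

How widely this holds is uncertain. Measure R in triplicate with each activation on and off, and watch for sugar losses.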